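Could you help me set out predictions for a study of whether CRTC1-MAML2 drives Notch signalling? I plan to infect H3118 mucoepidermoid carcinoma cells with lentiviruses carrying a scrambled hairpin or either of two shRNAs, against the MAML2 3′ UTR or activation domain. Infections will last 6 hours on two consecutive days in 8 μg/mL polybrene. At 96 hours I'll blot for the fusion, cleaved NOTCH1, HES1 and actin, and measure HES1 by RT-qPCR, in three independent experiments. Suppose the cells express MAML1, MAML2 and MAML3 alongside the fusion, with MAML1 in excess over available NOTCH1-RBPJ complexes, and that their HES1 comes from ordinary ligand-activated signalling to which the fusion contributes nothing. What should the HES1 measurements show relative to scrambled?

A knockdown is easiest to read when the hairpin hits one product and the cells grow normally without it. H3118 doesn't quite offer either. Both target regions are shared by the fusion and native MAML2, so both proteins will be depleted. That would lower HES1 if MAML coactivators were limiting, but you've supposed that MAML1 alone exceeds the available NOTCH1-RBPJ complexes. It can occupy those that MAML2 vacates, with MAML3 in reserve.

These cells also depend on the fusion for growth, largely through CREB targets, while ligand-activated Notch needs cell contact. Knockdown could therefore lower HES1 indirectly by thinning the culture. However, depletion takes a couple of days to develop, and epithelial cells growing in patches keep their neighbours even when growth slows. A large effect would need substantial loss of contact by 96 hours, so I'd expect a small one in reasonably dense cultures. Check confluence at harvest and lyse directly on the plate, since EDTA detachment can itself activate Notch.

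Under your assumptions, HES1 mRNA and protein should stay at about the scrambled level with both hairpins, giving a relative expression near 1. The fusion band should fall clearly, while cleaved NOTCH1 and actin remain steady. If HES1 and cleaved NOTCH1 instead fall together in visibly sparse wells, repeat at matched final density before attributing that to the fusion.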